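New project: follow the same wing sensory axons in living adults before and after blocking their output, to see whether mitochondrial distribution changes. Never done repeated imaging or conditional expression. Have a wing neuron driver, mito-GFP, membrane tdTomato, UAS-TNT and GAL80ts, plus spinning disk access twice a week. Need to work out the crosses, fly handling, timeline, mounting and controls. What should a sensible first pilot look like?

First establish that axons tolerate repeated imaging and TNT, which can damage olfactory axons and might affect wing axons too. Cross a driver, mito-GFP, tdTomato stock to GAL80ts with either active or inactive TNT at 18°C, aiming for ten flies each.

The catch is that GAL80ts also hides UAS reporters, so a true baseline needs LexA or QF versions. Otherwise, treat 24 hours of induction as an early timepoint.

Image five-day-old adults, shift to 30°C, and revisit on days three and seven, housing them singly. Under brief anesthesia, mount one wing in halocarbon oil, with spacers protecting the body. Relocate the same L1 segment using vein junctions, and keep sessions under ten minutes.

Measure mitochondrial density and length in continuous, unbeaded axons, scoring damage separately. Include siblings imaged only once to reveal handling damage. If only active TNT axons bead, try older adults or a cooler, shorter induction, checking that output is still blocked.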